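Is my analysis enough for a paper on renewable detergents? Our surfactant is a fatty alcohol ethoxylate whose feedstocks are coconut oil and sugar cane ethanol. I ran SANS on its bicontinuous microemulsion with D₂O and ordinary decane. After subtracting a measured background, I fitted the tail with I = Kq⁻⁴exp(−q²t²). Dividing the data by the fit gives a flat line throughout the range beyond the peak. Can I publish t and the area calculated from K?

Best answer: Yes, you can publish both. This fit becomes misleading when the surfactant carries bulky hydrogenous sugar headgroups, as glucosides and rhamnolipids do, because extra high-q scattering can depress t and exaggerate the area. Yours has an ethoxylate headgroup, whatever crop supplied the carbon, and your flat line already shows a clean Porod plateau.

Use the standard S/V = πφ(1−φ)K/Q, taking Q = ∫q²I dq and φ as decane's share of the combined decane and water volume. Quote it alongside t, with your fitting range and usual error bars.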